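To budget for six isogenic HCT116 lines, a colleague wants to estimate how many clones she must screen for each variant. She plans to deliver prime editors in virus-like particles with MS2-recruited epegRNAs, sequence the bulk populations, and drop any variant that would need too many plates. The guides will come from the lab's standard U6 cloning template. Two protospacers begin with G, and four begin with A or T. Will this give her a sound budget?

It could make good variants look unaffordable. Standard templates usually prepend G to spacers like those four, and a mismatched extra G reduces particle editing roughly three- to fivefold at some targets, inflating the screening burden about as much. Few sites support that range and targets differ, so she cannot simply apply a correction factor.

She should default to native 20-base spacers for those four, comparing each with first-base-to-G and extended versions at matched, subsaturating volumes. She should then budget from the better 20-mer, unless the extension leads by more than replicate noise.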